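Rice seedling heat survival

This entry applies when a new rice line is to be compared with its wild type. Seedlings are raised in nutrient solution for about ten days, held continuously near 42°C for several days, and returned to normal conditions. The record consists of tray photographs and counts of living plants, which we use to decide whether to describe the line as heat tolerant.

1. Heat every line at both 65% and near-saturated humidity, replenishing solution daily. Shoots can dehydrate lethally above submerged roots, so one humidity confounds water retention with other defenses. Expect saturation to improve survival despite reduced cooling.

2. Record vapor pressure deficit, 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100) kPa, with T in °C. Warming increases drying even at fixed humidity.

3. Pilot three and four days, because uniform outcomes conceal differences. Use about 50 plants per group in three independent runs, scoring ten days afterward.

4. Measure stomatal conductance, stomatal density and leaf relative water content, 100 × (fresh − dry)/(turgid − dry), soaking overnight for turgid weight. Continue for at least 36 hours, since differences develop slowly.

5. Compare the line's advantage between humidities. Shrinkage at saturation implicates water retention. A remainder justifies checking heat shock protein induction within 30 minutes.

6. Log leaf and solution temperatures to check that drier plants are no hotter. Evidence is limited to one genetic background and may not transfer to brief shocks, fields or flowering.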